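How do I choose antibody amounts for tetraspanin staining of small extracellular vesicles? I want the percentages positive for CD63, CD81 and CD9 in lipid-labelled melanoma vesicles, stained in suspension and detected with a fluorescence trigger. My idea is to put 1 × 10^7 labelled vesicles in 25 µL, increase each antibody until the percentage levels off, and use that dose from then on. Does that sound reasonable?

A level curve can fool you with CD63. For at least one antibody and melanoma line, your conditions at 10 µg/mL give roughly a quarter of the positive percentage obtained in 100 µL. Going to 20 µg/mL in the small tube brings no significant improvement, so staining looks finished while most detectable positives are missed.

Give CD63 its own 100 µL tube, containing 1 × 10^7 cytometer-counted vesicles and 1,000 ng of antibody (10 µg/mL). Incubate for 45 minutes at room temperature before any fixation.

CD81 and CD9 are spared in that system. They can share a second aliquot in 25 µL, with 125 ng and 62.5 ng of antibody respectively.

Your own reagents may behave differently, so test each before adopting the small volume. Split a preparation between 25 and 100 µL, preferably in triplicate, holding vesicle number, antibody concentration, washing and acquisition dilution constant. Include matched isotypes. Use 25 µL where the percentages agree, and keep 100 µL wherever it reads higher.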